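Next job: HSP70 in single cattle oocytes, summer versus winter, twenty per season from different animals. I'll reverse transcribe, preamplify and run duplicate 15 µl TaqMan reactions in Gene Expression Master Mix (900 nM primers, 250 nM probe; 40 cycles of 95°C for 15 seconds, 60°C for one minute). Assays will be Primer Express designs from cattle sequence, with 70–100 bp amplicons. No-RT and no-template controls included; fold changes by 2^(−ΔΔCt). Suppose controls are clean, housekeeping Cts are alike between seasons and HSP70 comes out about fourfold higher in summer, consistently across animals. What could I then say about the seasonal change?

I picture the oocyte's route to the tube: it sits in its follicle, is aspirated, waits in a dish, loses its cumulus and is lysed. It may cool and rewarm along the way, and HSP70 responds quickly to stress in many cells. Could I be measuring collection day? That would require handling to quadruple the transcript consistently in summer, or selectively remove three quarters of it in winter. A fully grown oocyte transcribes very little, and ordinary bench temperatures are below a cow's body temperature even in summer. With the same routine collection in both seasons, I think that is unlikely, and the steady housekeeping Cts argue against general decay. The RNA at lysis should largely be what the oocyte held in the ovary.

After lysis, each cDNA molecule is copied with an efficiency that may fall short of the doubling my formula assumes. Short TaqMan amplicons under these conditions usually come close, however. Because the housekeeping Cts are alike between seasons, their efficiency hardly enters the comparison, and the result rests on HSP70 appearing about two cycles earlier. At 90% efficiency that means 1.9 squared, or 3.6-fold, and even at 80% it means 3.2-fold. Any assay-specific preamplification bias applies to both seasons and should largely cancel. Efficiency could trim the estimate, but could not erase it.

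I also remember that the inducible HSP70 genes lack introns, so genomic DNA could amplify, but the clean no-RT controls dispose of that.

I could therefore say that summer oocytes contain about four times as much HSP70 mRNA as winter oocytes, relative to stable housekeeping transcripts and consistently across animals. That fits greater heat exposure while the oocytes were developing, although the comparison alone does not establish temperature as the cause or show a change in protein or oocyte competence.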